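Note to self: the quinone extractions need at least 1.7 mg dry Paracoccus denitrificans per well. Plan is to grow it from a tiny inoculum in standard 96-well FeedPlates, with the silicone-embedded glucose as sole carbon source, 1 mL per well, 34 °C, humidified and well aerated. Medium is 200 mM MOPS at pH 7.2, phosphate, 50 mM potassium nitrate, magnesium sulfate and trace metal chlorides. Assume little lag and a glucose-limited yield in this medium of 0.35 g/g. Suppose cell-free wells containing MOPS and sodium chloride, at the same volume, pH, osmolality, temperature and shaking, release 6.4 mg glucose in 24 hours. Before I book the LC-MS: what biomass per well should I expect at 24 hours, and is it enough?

If the cultures receive 6.4 mg of glucose and consume it all, a yield of 0.35 gives 2.24 mg of dry cells. You need about 4.9 mg consumed to reach 1.7 mg, so there is room for a shortfall of roughly a quarter.

The release figure comes from a stand-in solution, so it matters what the silicone actually responds to. Water enters the matrix, dissolves the glucose crystals and drives their release, and you have matched the osmolality, temperature, pH, volume and shaking that govern this. A small uncharged molecule such as ammonia could also enter silicone and alter release, which would make a sodium chloride blank questionable for an ammonium medium. Your nitrogen is nitrate, however, and it should stay outside along with the other ions. Glucose uptake should make little difference to the gradient, given how concentrated the solution inside the matrix is. I would therefore carry the 6.4 mg over.

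The nitrate supplies 0.70 mg of nitrogen per well, against about 0.27 mg needed for cells that are 12% nitrogen. Its reduction costs energy, but your yield for this medium already covers that. Assimilation will consume roughly 20 mM of protons, which 200 mM MOPS should absorb with a rise of about 0.2 pH units. Good aeration makes substantial denitrification unlikely at this feed rate, and humidification should keep evaporation modest.

That leaves the tiny inoculum. Glucose released early simply accumulates until the cells catch up, so it is only lost to you if they are still behind at harvest. Starting from 10 micrograms takes about eight doublings, or 16 hours at an assumed two hours each. Starting below about one microgram would make timing a real concern.

Expect about 2.2 mg per well at 24 hours, which is enough with around 30% to spare, and book the LC-MS. The one precaution I would take is to start at an OD600 of about 0.02 or slightly above. With that and your stated yield, I am fairly confident you will clear 1.7 mg.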